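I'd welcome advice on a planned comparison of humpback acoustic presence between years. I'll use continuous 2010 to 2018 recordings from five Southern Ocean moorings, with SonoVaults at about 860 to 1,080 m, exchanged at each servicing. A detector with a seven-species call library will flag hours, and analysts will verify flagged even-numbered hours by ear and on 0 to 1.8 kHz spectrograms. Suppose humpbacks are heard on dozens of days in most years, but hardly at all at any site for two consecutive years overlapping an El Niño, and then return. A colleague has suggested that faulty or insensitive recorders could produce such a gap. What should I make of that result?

Let's start with what a detection needs: a whale calls, the sound reaches the hydrophone above the background, and the instrument records it. A deaf recorder and an ocean without humpbacks both give us zero, so your colleague's mechanism is possible for any one deployment.

How much failure would we need, though? Recorders at five moorings would have to lose nearly all detections over the same two years, then recover. Units are exchanged at servicing, so we would need a shared bad batch or setting, and the gap's edges should match the exchange dates. That is a demanding coincidence.

What would we see if the humpbacks really weren't calling there? We would still hear seals, other whales, ice and storms, whereas a badly insensitive recorder would lose those too. Our seven-species library and spectrograms already give us that comparison, particularly for sounds in the humpback band. Could noise hide the calls instead? It would have to swamp five sites for two seasons, which is unlikely and would be conspicuous in those same spectrograms.

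We should therefore read the gap as a real, regional fall in humpback acoustic presence, with recorder failure an unlikely explanation. Showing other species' calls and background levels through the gap should answer your colleague using data you already have. The whales may have moved elsewhere or called less, and the timing is consistent with an El Niño influence on ice or prey, although one event cannot establish the cause.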